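Does more of a nerve marker mean more nerves? In mouse heart, most of the "neuronal" protein PGP9.5 comes from muscle, which makes still more after infarction. A blot can therefore strengthen while nerves disappear. Whenever a readout pools everything bearing a marker, one population can be credited with another's behaviour.

**Worked case**

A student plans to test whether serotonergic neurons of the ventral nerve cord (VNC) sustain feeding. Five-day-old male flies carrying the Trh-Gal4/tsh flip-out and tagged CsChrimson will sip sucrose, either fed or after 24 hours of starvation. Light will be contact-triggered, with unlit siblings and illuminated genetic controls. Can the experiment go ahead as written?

Sip duration, like a band, pools contributions from every marked cell. The cord neurons correspond to the cardiac nerves, and a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons to the muscle. Unlike muscle, they are not known to dominate. Yet the SEL cells occupy the position of sugar-responsive neurons, and none of these controls would distinguish their effect from the cord's.

The plan needs imaging and a revised claim. The student should co-stain the effector and serotonin in several flies of the tested genotype, assuming both clusters are included until shown otherwise. Longer sips after starvation must be ascribed to the combined VNC, SEL and PLP population. A claim for the VNC requires the effect to persist with brain expression verifiably absent.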